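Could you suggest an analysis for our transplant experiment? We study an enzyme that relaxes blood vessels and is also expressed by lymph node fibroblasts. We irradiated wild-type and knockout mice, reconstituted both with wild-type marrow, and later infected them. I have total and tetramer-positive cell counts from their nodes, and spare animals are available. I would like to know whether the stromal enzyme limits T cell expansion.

A quick comparison of tetramer counts could give you the effect backwards. Irradiated knockout hosts may fail to trap circulating lymphocytes in inflamed nodes, even when intact knockouts do so normally. Fewer precursors gather, and a suppressive enzyme can appear necessary for expansion.

Set up infected and uninfected animals for both chimera types and for unirradiated mice of both genotypes. Collect the same nodes before effectors leave.

Within each group, divide infected by uninfected geometric mean cellularity, then repeat with bystander lymphocytes alone. Compare swelling through the group-by-infection interaction on log counts, with confidence intervals. This comparison decides whether your tetramer counts are interpretable.

If swelling is comparable, a rise in specific cells matching that in intact knockouts supports suppression by radioresistant cells, which include some leukocytes. If knockout hosts stay near one while controls swell, report the stromal role as unresolved and consider conditional deletion without irradiation.

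The evidence for this defect is limited and concerns iNOS, so let these controls show whether it affects your enzyme.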